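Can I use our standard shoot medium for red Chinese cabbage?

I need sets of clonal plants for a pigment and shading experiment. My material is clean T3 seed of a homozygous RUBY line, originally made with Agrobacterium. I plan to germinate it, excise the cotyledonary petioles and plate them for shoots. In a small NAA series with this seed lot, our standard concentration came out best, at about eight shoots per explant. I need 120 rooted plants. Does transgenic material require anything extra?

**Best answer:** Shoot counts from Chinese cabbage depend strongly on whether the explants have just been infected. Agrobacterium inoculation can remove about half the yield and shift the best NAA concentration upward. When making new transformants, you would therefore tune NAA on inoculated tissue and germinate the donor seed on 50 µM tenoxicam, since adding that drug during co-cultivation or shoot induction does not help.

Your seed is T3, however. The infection happened generations ago, and inheriting a transgene does not repeat it. Your NAA series also used the very material you intend to multiply, so its answer stands. Go ahead with ordinary regeneration.

1. Surface-sterilise the seed and germinate it on your normal medium, without tenoxicam. Number the seedlings so that you can trace each clonal set.
2. Cut the cotyledons with their petioles at the same age as in your pilot. Exclude the seedling's shoot tip, which would inflate the count.
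3. Place them directly on your standard shoot medium, keeping cytokinin, NAA and any silver nitrate unchanged. You need no co-cultivation period and no antibiotics.
4. Grow about ten explants per plate under your pilot conditions. A temperature of 25 °C with 14 hours of light is a reasonable working setting.
5. Count at 25–30 days and divide total shoots by all explants plated, including those that produced nothing.
6. Root and acclimatise healthy shoots, discard obvious off-types and spread each clonal set across your shading treatments.

To size the batch, divide the plants required by the product of shoots per explant and the fraction surviving to soil. If you cautiously assume that half survive, you need 120 ÷ (8 × 0.5), or 30 explants. Substitute your own survival figure if you have one, and sow some extra seed to cover poor germination.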